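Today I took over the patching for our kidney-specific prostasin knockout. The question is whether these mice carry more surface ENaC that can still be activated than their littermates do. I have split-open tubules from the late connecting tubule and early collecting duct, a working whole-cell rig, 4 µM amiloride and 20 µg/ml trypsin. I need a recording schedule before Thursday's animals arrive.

The natural first attempt is to add trypsin, let the current settle, and divide by baseline. But it tends to crest after 3–5 minutes and then fall, so a late value misses activation. This segment also runs up without any enzyme. If littermates respond weakly and I wait longer for them, I'll credit them with extra drift and blur the genotype difference.

Every cell therefore gets the same clock. I'll cycle amiloride off and on every two minutes, confirming complete washout. ΔI is the current just before reapplication minus the blocked current. My second baseline cycle, at −1 minute, is the reference. Trypsin enters both solutions at zero, and I calculate R = ΔI(+3)/ΔI(−1), then keep cycling past five minutes.

Each genotype needs its own mock-exchanged cells. My result is each treated cell's R minus the mean R of those controls. I'll show absolute currents too, since small baselines make ratios noisy. These times rest on one lab's experience, so if pilots peak elsewhere, I'll move the reading for all groups before starting.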